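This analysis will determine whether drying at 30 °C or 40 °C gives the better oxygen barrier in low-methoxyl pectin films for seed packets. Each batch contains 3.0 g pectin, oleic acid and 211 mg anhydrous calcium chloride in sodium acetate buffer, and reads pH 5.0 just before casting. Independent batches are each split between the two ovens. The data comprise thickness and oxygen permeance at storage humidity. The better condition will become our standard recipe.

The usual approach is to keep calcium chloride and optimize processing, which can overlook a barrier penalty from the salt itself. In unbuffered pectin, chloride drops the pH to about the pKa of 3.5, leaving half the carboxyl groups protonated. Equimolar calcium propionate or acetate can then reduce oxygen permeance, probably through additional crosslinking. Support for this is mixed across laboratories, so anyone with an acidic mixture should verify it against a chloride control.

These batches, however, are buffered and read pH 5.0 with the calcium already present. Estimated ionization is 1/(1 + 10^(3.5 − 5.0)), or 97%, leaving almost nothing for a more basic salt to recover. We will retain chloride and analyze the data conventionally.

Each film's permeance will be multiplied by its thickness to give permeability. We will average log permeability within each batch and oven, then compare temperatures by a paired t-test across batches. We will report the permeability ratio with its 95% confidence interval and select the less permeable condition, or the faster drying if the difference is unclear.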